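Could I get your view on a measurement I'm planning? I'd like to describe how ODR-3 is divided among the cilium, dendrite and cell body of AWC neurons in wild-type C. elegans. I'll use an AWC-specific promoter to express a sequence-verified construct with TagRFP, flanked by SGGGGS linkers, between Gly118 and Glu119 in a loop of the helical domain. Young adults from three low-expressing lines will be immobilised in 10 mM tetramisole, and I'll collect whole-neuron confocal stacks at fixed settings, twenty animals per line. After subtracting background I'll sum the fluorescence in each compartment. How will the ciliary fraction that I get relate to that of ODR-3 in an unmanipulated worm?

The first thing I'd consider is whether ODR-3 can carry a whole fluorescent protein in the middle of its sequence. If the fusion misfolded or lost its membrane anchor, it would tend to stay in the cell body and lower your ciliary fraction. For that to be likely, the insertion would need to break the fold or cover something used in targeting.

ODR-3 is a G protein alpha subunit, and in that family the ends are the risky places for a tag. The N terminus carries the lipid modifications and helps bind beta-gamma, while the C terminus contacts receptors. Your construct leaves both free. Loops in the helical domain are the standard place to insert a fluorescent protein into these subunits, because they lie on the surface, away from those contacts, and the flexible linkers give both proteins room to fold. I therefore see little reason to expect mistargeting here.

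Low expression makes it less likely that you will saturate trafficking, and three lines will show whether the fraction is consistent. Summing background-subtracted signal through the whole neuron is also the right measure, provided the bright cilium stays within the detector's range. Divide the ciliary sum by the three-compartment total for each animal, then summarise by line.

I'd expect your ciliary fraction to be a reasonable approximation of the native one, with ODR-3 strongly concentrated in the cilium and weaker signal in the dendrite and cell body.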